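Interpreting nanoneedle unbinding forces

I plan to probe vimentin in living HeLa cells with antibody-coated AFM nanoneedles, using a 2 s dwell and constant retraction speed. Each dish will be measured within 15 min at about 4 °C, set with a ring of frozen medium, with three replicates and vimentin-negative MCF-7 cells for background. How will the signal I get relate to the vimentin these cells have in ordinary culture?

My first question is whether chilling changes the structure I want to measure. Cold depolymerises many HeLa microtubules within minutes, and these help keep vimentin spread through the cytoplasm. To mislead me, though, the network would have to dissolve or withdraw from the probed region within 15 minutes. Vimentin filaments are cold-stable, and their collapse around the nucleus after microtubule loss depends on active contraction and generally takes much longer, even when warm. At 4 °C, motors, phosphorylation and protein turnover are all greatly slowed, so I expect little change in amount or arrangement.

I also wonder whether the force reports something other than vimentin. Cold alters membrane mechanics and antibody kinetics, and a retracting needle experiences nonspecific adhesion. These affect the absolute force, but fixed dwell, speed and temperature keep the comparison consistent. MCF-7 cells provide a reasonable background estimate. Their different mechanics could explain a marginal difference, but are unlikely to mimic multiple antibody bonds to an abundant filament, provided I compare curves showing successful penetration.

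I therefore expect HeLa unbinding forces clearly above the MCF-7 background on average, with the excess reflecting essentially the vimentin network present in ordinary culture. It is a relative measure of accessible, mechanically anchored vimentin along the needle's path, so it will vary with insertion site and largely miss soluble subunits. I would not convert it into total vimentin per cell or treat the forces as those I would measure at 37 °C.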